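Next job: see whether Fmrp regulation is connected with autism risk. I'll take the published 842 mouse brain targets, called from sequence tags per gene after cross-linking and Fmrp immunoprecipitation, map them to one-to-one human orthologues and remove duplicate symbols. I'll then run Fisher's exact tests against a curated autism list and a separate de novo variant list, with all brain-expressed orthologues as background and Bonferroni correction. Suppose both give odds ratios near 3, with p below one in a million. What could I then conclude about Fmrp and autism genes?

The targets were called from tags per gene. A long, abundant transcript offers more RNA to cross-link and yields more tags even if Fmrp has no preference for it, so the 842 will lean towards long, highly expressed neuronal genes.

That only matters if the autism lists lean the same way, and they do. Long coding sequences collect more de novo variants simply by being larger mutational targets, and curated autism genes are rich in large, strongly expressed neuronal genes. A background of all brain-expressed orthologues removes silent genes but still treats a short, scarce transcript as equally likely to appear on either list. Coding lengths vary more than tenfold and expression varies over orders of magnitude, so this shared skew could plausibly produce much or all of an odds ratio of 3.

The tiny p-values only show that the overlap is unlikely under equal-probability sampling. Bonferroni correction does nothing about confounding, and agreement between the two lists offers little reassurance because both share the bias.

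The comparison needs to be with similar genes. I'll draw thousands of sets matched jointly to the targets for brain expression and length, and compare the observed overlap with that distribution. I'll also fit a logistic regression of autism-list membership on target status, with flexible terms for expression and length, using each gene's expected mutation rate for the de novo list. Expression should come from tissue and ages close to those used for cross-linking. Enrichment that survives would support an association with Fmrp binding, while an odds ratio falling to about 1 would mean target status adds little.

As planned, I could conclude only that the reported targets overlap autism genes more than typical brain-expressed genes do. I could not attribute that overlap to Fmrp regulation.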